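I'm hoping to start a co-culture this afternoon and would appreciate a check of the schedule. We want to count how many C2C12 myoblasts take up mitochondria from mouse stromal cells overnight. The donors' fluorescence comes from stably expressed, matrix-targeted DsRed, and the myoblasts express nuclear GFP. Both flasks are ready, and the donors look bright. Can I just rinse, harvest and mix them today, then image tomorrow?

Red signal appears in a recipient when the donor's label reaches it, either within mitochondria or on its own. With MitoTracker, free dye keeps escaping after rinsing and stains the recipient's mitochondria, so stained donors need about a day in dye-free medium first. Your label is a protein that the donors make and import into the mitochondrial matrix. It does not diffuse across membranes as a small dye does, so there is nothing to wash out. Go ahead today.

Rinse the donors with PBS, trypsinize, neutralize, spin and resuspend them. Count them and add them to the myoblasts, starting at 1:1. Plate myoblasts alone to set the red threshold, and donors alone to check brightness and channel bleed-through.

Tomorrow, collect confocal stacks with the same settings for all wells. Score a myoblast as positive when discrete red mitochondria lie inside it, using side views to exclude overlying donor processes. Time-lapse imaging can confirm that they move within the cell. Report positive myoblasts divided by all myoblasts examined for each independent culture.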